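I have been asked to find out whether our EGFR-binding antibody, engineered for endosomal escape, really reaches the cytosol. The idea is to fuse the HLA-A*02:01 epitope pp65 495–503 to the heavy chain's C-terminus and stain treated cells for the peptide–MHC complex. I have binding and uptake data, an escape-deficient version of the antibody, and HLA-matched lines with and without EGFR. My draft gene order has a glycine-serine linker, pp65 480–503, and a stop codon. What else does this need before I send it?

The insert has to change. Stopping at 503 spares the proteasome a cut, but that cut is my evidence of cytosolic entry. With its C-terminal anchor already free, the epitope can load surface MHC-I while still on the antibody, so I could report delivery where none occurred.

I will order about 480–516, keeping 15 native upstream residues and adding 13 downstream. One extra residue should block surface loading, but presentation after uptake needs at least seven, ideally 13–16. Those lengths rest on one epitope and one antibody platform, so I will also try tails of 7 and 16.

I will incubate cells with each fusion at 4 µM for 3 hours at 4 °C and, separately, for 18 hours at 37 °C, then keep the strongest one that stains only in the warm condition.

The escape-deficient fusion and EGFR-negative cells should then give background, and TAP knockout should substantially reduce staining. With my first design, these controls could only have exposed the false signal. Removing it takes the tail.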